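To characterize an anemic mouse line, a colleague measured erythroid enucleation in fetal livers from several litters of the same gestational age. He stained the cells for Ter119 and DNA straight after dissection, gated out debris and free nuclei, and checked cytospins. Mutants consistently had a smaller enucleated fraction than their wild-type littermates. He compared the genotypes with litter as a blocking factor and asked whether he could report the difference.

He can report it as analyzed. Low enucleation calls for checking the basal medium when erythroblasts have differentiated in culture. With human cells, IMDM can be limiting even with 10% plasma, and human plasma-like medium containing erythropoietin, holo-transferrin and 2% serum can roughly double the day 8 rate. His cells, however, matured inside the embryo and were stained immediately, so no culture medium shaped their differentiation. Littermates are the right control, and he should give the difference in enucleated fraction with its confidence interval.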